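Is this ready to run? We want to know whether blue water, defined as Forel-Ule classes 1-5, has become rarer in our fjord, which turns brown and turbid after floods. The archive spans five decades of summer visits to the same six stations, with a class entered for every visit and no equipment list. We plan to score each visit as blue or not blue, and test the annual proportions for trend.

Most people would ask whether sampling has drifted towards the river, but your fixed stations dispose of that. Less obviously, the top of your measuring range may have moved, which can make extreme values seem to grow. Older crews may have carried the Forel tubes (1-11) without the Ule tubes (12-21). Flood water would then read too low in early years, giving false browning in a trend of mean class.

To affect your question, though, the error would have to carry a visit across the boundary between 5 and 6, or remove it from the count. Brown water forced to the green end of the Forel set still scores as not blue, and you have no blanks. Your proportions come out the same with either kit, so run the test as planned on all five decades.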